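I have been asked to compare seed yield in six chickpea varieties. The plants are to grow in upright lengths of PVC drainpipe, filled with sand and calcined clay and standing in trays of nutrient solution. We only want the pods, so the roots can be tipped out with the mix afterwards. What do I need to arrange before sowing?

I need polyethylene sleeves, even though I won't recover roots. Soybean wick-watered in sand and calcined clay grows stunted and shallow-rooted in bare PVC, perhaps through some effect of the wall, yet matures healthily in lined pipe. If chickpea does likewise, I would be ranking stunted plants. Only seeing lined and bare chickpeas thrive equally to maturity in our setup would justify skipping sleeves. The clay needs a full-season check too, as Turface leaves those soybeans spotted and often dead. I'll choose Safe-T-Sorb and sleeve every pipe before filling, leaving the bottoms open.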